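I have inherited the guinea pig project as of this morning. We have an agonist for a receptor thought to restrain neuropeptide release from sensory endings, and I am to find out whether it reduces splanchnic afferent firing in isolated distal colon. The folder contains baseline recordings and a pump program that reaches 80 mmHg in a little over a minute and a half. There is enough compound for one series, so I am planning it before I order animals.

What would this agonist have to suppress? If mice are any guide, substance P contributes nothing measurable during so short a fill. I could spend all my compound on a false negative. I need long, strong distension, where roughly a third of the firing can depend on the peptide.

I will pilot pump rates, starting from the mouse value of 1 mL/h, until 0 to 120 mmHg takes about ten minutes, and then lock the rate. Atropine and nifedipine, each at 10 µM, will stop contractions.

My baseline must not provoke much release, so each colon gets two matching ramps to only 40 mmHg. Next comes agonist or vehicle, maintained through a single long ramp. I will plot 100 × (firing − resting firing) / (peak increase on reference ramp two) against pressure, compare areas between groups, and check that compliance holds.

I cannot assume this transfers to guinea pigs, since even the mouse support is limited. I will therefore try 10 µM aprepitant first. If firing does not fall, I have no business interpreting an inactive agonist.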